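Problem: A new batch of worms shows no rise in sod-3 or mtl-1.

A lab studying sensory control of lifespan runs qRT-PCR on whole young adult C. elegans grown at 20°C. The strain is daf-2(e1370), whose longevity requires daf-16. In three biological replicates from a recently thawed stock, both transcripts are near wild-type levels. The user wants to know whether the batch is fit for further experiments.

Treat this as a failed check, and hold the batch. Flat reporters can be expected in a cilia mutant such as daf-10, where the DAF-16-like signature consists mainly of lowered repressed targets. This strain, however, is a daf-2 mutant. Both genes are normally induced in it, so the standard reporters are appropriate and ordinary troubleshooting applies.

First, inspect RNA integrity, melt curves, primer efficiencies and controls lacking reverse transcriptase. Run previously validated daf-2 cDNA alongside if you have it. If that also looks flat, suspect the assay.

Second, check the arithmetic. Subtract the mean Ct of several stable reference genes from the target Ct, then subtract the wild-type ΔCt from the mutant ΔCt. The negative of that difference is the log2 fold change.

Third, check tube labels, worm staging and incubator temperature.

Finally, verify the stock by sequencing the allele and confirming that larvae form dauers at 25°C despite ample food. Thaw another vial if either check fails. Resume work once verified animals show the usual induction.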